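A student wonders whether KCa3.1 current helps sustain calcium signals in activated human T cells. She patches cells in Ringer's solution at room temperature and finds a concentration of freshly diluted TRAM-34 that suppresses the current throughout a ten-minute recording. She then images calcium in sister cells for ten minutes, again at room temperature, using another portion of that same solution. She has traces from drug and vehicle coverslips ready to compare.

Question 1. When can a dose established by patching mislead?

It can mislead when transferred from saline to culture medium, where potency may fall within minutes even without serum. Block must then be measured using drug incubated in that medium.

Question 2. Does that concern arise here?

No. Her imaged cells received the very solution she tested, for the same time and at the same temperature.

Question 3. How should she proceed?

She should keep her dose and compare the traces normally. A precisely measured lack of change would argue against a role for the current in this response.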